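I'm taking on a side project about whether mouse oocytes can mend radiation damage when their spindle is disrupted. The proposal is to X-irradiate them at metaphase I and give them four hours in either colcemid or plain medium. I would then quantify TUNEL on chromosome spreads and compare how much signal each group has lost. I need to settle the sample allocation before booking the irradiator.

I should divide one batch between TUNEL and the alkaline comet assay before trusting any loss of signal. My reason is that mouse metaphase I oocytes recovering from etoposide in nocodazole show an extra fall in TUNEL despite substantial remaining damage. X-rays, colcemid and a four-hour recovery are outside what has been established, so this condition needs its own comparison.

That means unirradiated, just-irradiated and four-hour samples, with and without colcemid, for both assays. A clean drug-only sample and a strong initial signal wouldn't reassure me, since both are also seen in the nocodazole case.

Per replicate, assay and medium, I'll divide (four-hour − unirradiated) by (just-irradiated − unirradiated) to get the share of signal left. Radiation makes many single-strand breaks, which alkaline comets detect, so anything I say about double-strand breaks will need neutral comets as well.

Should both assays put the groups in the same order, the project continues with TUNEL. Should colcemid reduce TUNEL without shortening the tails, I'll switch to comets for measuring recovery.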